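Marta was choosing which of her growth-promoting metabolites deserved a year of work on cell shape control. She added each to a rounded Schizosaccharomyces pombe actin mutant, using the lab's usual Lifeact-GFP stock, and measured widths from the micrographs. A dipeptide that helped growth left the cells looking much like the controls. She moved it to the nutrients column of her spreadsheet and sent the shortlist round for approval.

The dipeptide should stay under consideration. Lifeact can itself partly normalize an actin mutant's shape, leaving a treatment little to correct. This rests on limited evidence, so Marta should check by measuring calcofluor-stained mutant and wild type, with and without reporter, treated and untreated. If the tag narrows untreated mutants or shrinks their response, she should build her shortlist from untagged cells. She should also repeat the comparison after deleting a peptidase that degrades the supplement, keeping untreated controls. That can uncover a shape effect, and stronger rescue would favor the intact dipeptide over nutrition.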